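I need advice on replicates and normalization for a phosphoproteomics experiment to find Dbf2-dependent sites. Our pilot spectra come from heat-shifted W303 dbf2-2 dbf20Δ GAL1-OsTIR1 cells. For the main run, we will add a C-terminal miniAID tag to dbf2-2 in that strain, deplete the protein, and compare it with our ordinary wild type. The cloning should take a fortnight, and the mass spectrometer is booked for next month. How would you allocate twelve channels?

Your dbf20Δ leaves a weakened Dbf2 as the only source of an essential activity. Tagging it C-terminally with one or three miniAID repeats kills the cells without auxin or galactose, so the planned build will not supply your samples.

First introduce and sequence CDC14-TAB6-1, a dominant allele that eases Cdc14 release downstream of Dbf2. Then add 3×miniAID-kanMX, select on YPD with G418 at 25°C, and confirm that the dbf2-2 mutations remain. Check at 30°C that clones grow uninduced but stop proliferating on galactose plus auxin. Set the harvest time by western blot, piloting any added heat separately.

Use three biological replicates each of tagged and untagged cells, with and without auxin, all in galactose and all carrying the bypass. Ordinary wild type is unsuitable because deregulated Cdc14 can itself shift phosphorylation. Normalize sites to protein abundance, then subtract the untagged log fold change with auxin from the tagged one.

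Match temperature and cell-cycle stage, checking budding, DNA content and lysis, because depleted cells may not arrest uniformly. Move the booking if validation is unfinished.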